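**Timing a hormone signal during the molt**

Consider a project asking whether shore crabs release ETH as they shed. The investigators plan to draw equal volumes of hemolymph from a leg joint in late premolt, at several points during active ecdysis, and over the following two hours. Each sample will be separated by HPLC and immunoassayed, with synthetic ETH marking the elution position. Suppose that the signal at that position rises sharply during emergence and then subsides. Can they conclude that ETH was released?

Yes, they can. The difficulty with ETH in this species arises when release is inferred from the contents of dissected pericardial organs. There, ETH is concentrated beside the branchiocardiac veins, and incomplete organs can yield far less of it, probably because those regions are lost. A widespread peptide such as bursicon cannot be assumed to expose the loss, so a depletion claim requires whole organs at both stages.

This project measures hemolymph. No organ is removed, and so no missing piece of tissue can affect the result, whatever causes the low yields in organ extracts. The ordinary time course analysis applies.

1. Assign each sample a stage from the crab's appearance and behavior at the moment of bleeding. Keep the stages narrow, because the peak is brief and broad groupings would flatten it.

2. Process all samples in the same way, and run synthetic ETH under the same HPLC conditions. Take care that the standard does not carry over into the samples.

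3. Assay the fractions against a standard curve, and count the material that co-elutes with the standard. Crude hemolymph readings are probably inflated by nonspecific immunoreactivity, which the planned separation addresses.

4. Divide the amount of ETH in those fractions by the volume of hemolymph they represent. For example, 200 femtomoles from 100 microliters would correspond to 2 nanomolar.

5. Plot concentration against stage, and compare the values during ecdysis with the premolt baseline. In shore crabs, ETH rises through active ecdysis, tops out in the low nanomolar range shortly before the animal is fully free, and falls to baseline within two hours.

The curve does not show which tissue supplied the hormone or what share of a store was used, but the question requires neither. The investigators should proceed as planned and report the confirmed rise as release of ETH during ecdysis.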